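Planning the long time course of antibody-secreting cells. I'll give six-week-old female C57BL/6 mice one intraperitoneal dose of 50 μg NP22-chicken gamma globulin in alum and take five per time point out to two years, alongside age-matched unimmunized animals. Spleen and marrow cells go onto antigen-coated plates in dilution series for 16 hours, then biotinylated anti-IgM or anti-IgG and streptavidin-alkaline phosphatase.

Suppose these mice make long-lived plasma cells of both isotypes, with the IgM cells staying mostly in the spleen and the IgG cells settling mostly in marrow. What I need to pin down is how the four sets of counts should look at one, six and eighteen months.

By one month, the early plasmablast burst will have largely subsided, while germinal centres will still be supplying the marrow. Later counts will mainly reflect long-lived cells in their preferred sites. Natural IgM will give some spots, so each count should be read against the age-matched unimmunized mice.

IgM persistence might be peculiar to a densely haptenated protein, but that would matter only when extending the result to other antigens. These mice receive NP-CGG and are assumed to make long-lived cells against it, so the prediction is unaffected.

At one month, splenic IgM and marrow IgG should both be well above background, splenic IgG should be appreciable but falling, and marrow IgM should be low. At six months, splenic IgM should persist and marrow IgG should have reached a plateau, with splenic IgG much reduced and marrow IgM still low. At eighteen months, expect the same division, perhaps with some decline: splenic IgM and marrow IgG remain clearly above controls, while splenic IgG and marrow IgM stay low.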